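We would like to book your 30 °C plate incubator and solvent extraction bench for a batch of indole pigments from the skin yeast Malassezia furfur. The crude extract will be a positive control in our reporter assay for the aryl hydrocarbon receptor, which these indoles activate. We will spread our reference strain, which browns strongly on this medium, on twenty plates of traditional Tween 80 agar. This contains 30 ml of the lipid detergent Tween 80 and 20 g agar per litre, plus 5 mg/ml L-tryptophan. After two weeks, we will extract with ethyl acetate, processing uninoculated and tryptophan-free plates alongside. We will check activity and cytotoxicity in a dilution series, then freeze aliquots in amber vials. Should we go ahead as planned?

Twenty plates at roughly 25 ml each would contain about 15 ml of Tween 80, and ethyl acetate will not leave all of it behind. If a tenth came across, together with fatty acids released by the yeast, we would have around 1.5 g of oily material, far outweighing the pigments. Taken up in 10 ml and diluted ten thousandfold, that would give about 15 µg/ml, near the point where micelles begin forming and generally tolerated by cultured cells.

Would enough agonist remain at that dilution? The plates hold about 2.5 g of tryptophan. If only one part in ten thousand were recovered as potent indoles, the same dilution would contain roughly 10 nM. The strongest Malassezia ligands act at nanomolar concentrations or below, and our strain browns strongly on this medium. These figures are illustrative, but they suggest a usable window even with a poor yield. Detergent toxicity or trapping of ligands in micelles would mainly affect the concentrated end, where our activity and cytotoxicity series would expose it.

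The uninoculated medium may not be entirely inactive either. Over two weeks, light and oxidation can turn traces of tryptophan into powerful receptor agonists, including FICZ. The uninoculated plates will show how much that contributes, while the tryptophan-free plates give a rough check on other yeast and lipid products. Some background would matter if we were assigning activity to a particular metabolite, but a positive control only needs to activate the receptor reliably.

We might also lose some potency during storage, since several of these indoles are sensitive to light and air. Frozen aliquots in amber vials limit that loss and avoid repeated thawing. A ten percent decline would cause at most a similar drop in an ordinary dose response, leaving a clear positive signal.

There is no reason to alter the preparation, and it is very likely to yield a serviceable control. We can book the incubator and extraction bench and proceed as planned.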